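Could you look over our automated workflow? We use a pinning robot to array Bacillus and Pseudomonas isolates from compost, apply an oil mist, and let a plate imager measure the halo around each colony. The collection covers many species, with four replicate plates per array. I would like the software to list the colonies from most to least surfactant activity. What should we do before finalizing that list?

Add a drop-spreading assay for every isolate. Your species may make different surfactants, and halos favor mobile ones regardless of imaging precision or replication.

Pin a duplicate array and leave it unsprayed. Vortex each colony in 500 µL of sterile water for 10 seconds, put 20 µL on flat Parafilm, and image after one minute beside water and 1% SDS. Wider drops mean greater recoverable activity, with no travel across agar required.

Export both rankings separately. How often halos mislead is unknown, so compare the lists and retest disagreements.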